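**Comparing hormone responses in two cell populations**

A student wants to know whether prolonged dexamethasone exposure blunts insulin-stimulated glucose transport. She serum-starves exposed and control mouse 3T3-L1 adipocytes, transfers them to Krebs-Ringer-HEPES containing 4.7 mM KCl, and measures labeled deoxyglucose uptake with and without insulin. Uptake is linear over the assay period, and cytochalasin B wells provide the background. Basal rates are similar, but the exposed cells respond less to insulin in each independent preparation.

A hasty verdict that the buffer had suppressed the response would discard a sound experiment. Such suppression is a concern when a transporter is regulated through the endogenous insulin receptor of Xenopus oocytes. There, as little as 2 mM K⁺ can mask a large effect, so treatment and uptake are performed in isotonic K⁺-free medium.

These cells are mouse adipocytes, which respond strongly to insulin at physiological potassium concentrations. Removing the ion would inhibit their sodium pump and disturb ion gradients and membrane traffic. The student should keep her buffer and proceed with the standard analysis.

She subtracts the cytochalasin B background, normalizes to protein, and tabulates basal and stimulated uptake for each preparation. She then calculates the ratio and the difference between those rates and compares exposed with control cells, treating independent preparations as the replicates. Because the baselines are similar, the two measures should agree. If the confidence interval supports a reduction, she can conclude that dexamethasone blunted insulin-stimulated glucose uptake at the dose tested.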